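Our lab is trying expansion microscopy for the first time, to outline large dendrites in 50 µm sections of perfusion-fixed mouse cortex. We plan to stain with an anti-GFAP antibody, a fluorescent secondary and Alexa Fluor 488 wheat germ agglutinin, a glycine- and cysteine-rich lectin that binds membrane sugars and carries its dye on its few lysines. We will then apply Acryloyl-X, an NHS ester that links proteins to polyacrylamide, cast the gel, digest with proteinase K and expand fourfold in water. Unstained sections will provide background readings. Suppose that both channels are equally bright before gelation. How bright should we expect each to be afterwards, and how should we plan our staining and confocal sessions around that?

Geometry gives us the starting point. Fourfold expansion spreads the dye through 64 times the volume, so even perfect retention leaves about 1.6 percent of the original concentration, with somewhat gentler dimming for structures too thin to resolve. That applies to both channels, so would they stay matched?

Polymerization can destroy dyes, but Alexa Fluor 488 is known to survive reasonably well, as do most secondaries other than cyanine types. Uneven penetration would already show before gelation. Neither gives me a strong reason to expect a new gap.

Retention does, though. After proteinase K, a dye stays only if its fragment is tied to the gel. Acryloyl-X reacts with free amines, mainly lysines, which are also where the dye was attached. An antibody has dozens to spare, and commonly keeps something like half its signal. The lectin starts with few, and labeling has used some of those. It was added after fixation, so it hasn't been crosslinked to the tissue either, and sugar binding is unlikely to hold it through digestion and washing.

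Could all those cysteines rescue it? They form disulfides, so they offer no useful anchoring sites. They may help the lectin resist digestion, letting one anchor retain several dyes, which is my main uncertainty. But an intact molecule without an anchor can still wash out.

I therefore expect the GFAP channel at around one percent of its starting concentration, dim but workable, and the lectin probably much weaker, possibly at background, though labs report mixed results on how well it is retained with this anchoring. Unstained sections would show that it was faint without explaining why, and longer exposures can't recover lost dye. Nor could GFAP substitute, since it marks astrocytes and the dendrite outlines depend on the lectin.

I would follow the lectin with an antibody against wheat germ agglutinin and an Alexa Fluor 488 secondary, using a host species distinct from the GFAP antibody's, all before Acryloyl-X. That moves the signal onto proteins that anchor well. Expand one such section beside a directly labeled one in a short confocal session, and book the long sessions once you can see dendrite outlines.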